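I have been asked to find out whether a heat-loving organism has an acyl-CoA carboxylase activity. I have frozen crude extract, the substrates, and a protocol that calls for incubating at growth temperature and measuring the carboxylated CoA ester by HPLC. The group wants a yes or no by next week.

That protocol assumes the ester survives. In hot extract, hydrolysis alone could erase my peak and starve any downstream reaction, so I should look first for the product's own free acid. With propionyl-CoA, that means methylmalonate.

I'll supply [¹³C]bicarbonate, take a short time course, dry the stopped samples without hot acid, and make MTBSTFA derivatives for GC-MS. I need m/z 290 rising beyond natural abundance at methylmalonate's retention time, and only with both ATP and substrate present. I don't know this extract's behavior yet, so I'll also time the loss of authentic thioester at assay temperature.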